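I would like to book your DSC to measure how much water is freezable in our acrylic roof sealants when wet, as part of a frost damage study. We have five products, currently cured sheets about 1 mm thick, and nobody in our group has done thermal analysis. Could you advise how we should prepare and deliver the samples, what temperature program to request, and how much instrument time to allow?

Allow three instrument days for five products in triplicate, at about two hours per run plus setup and a pure water check.

Soak three pieces of each product, about 20 mm square, in deionised water, keeping the products separate. Weigh them beforehand, then blot and weigh every day or two until the mass levels off, often one to two weeks. Some acrylics keep swelling, in which case use a fixed 14 days for all. Book the DSC to follow this soak, because water enters acrylic slowly and simply adding it to dry sealant in the pan can underestimate what freezes inside. Deliver the pieces still submerged and labelled, with the weights, safety data sheets and a dry piece of each.

Ask for 10 to 15 mg specimens cut through the full thickness, blotted and immediately sealed in hermetic aluminium pans. Consistent blotting matters most here, because surface droplets count as freezable water. Request cooling from 20 to −60 °C at 5 °C/min, a 10 minute hold, and heating to 25 °C at 2 °C/min. Going this cold catches small water pockets that supercool to around −40 °C. If that cooling peak is missing, soak longer before concluding there are none.

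Afterwards, have the pans pierced and dried to constant mass at 105 °C to give total water. The melting heat divided by 334 J/g estimates the mass of freezable water, best reported per gram of dry sealant. Keep spare sheets for freeze and thaw cycling, since DSC alone won't show whether that water causes damage.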